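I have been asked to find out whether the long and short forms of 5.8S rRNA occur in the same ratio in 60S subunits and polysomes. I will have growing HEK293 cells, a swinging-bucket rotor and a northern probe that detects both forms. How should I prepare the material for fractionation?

I'll be counting a small component after extracting and sedimenting its carrier, and those steps can shake off anything weakly attached. Some noncoding RNAs appear entirely free that way, and need around 2% formaldehyde, then sonication, to be seen with ribosomes.

But is mine weakly attached? Both forms of 5.8S are structural parts of the large subunit, extensively base-paired to 28S and packed among proteins. Releasing them takes denaturing conditions, which a cold gradient with magnesium doesn't provide.

So I'll run a standard native profile. I'll give the cells 100 µg/mL cycloheximide for five minutes, lyse with detergent in cold magnesium buffer, and separate on 10–50% sucrose. Then I'll resolve the two forms from each fraction on a denaturing gel and compare ratios.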